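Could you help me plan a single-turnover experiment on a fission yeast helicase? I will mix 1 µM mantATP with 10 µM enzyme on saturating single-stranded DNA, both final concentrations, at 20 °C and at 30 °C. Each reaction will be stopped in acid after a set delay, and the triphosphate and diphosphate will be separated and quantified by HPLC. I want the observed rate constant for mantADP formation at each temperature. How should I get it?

An ordinary exponential fit to the product time course will give you what you want.

Single turnovers with fluorescent nucleotides need extra care when steps are inferred from the brightness of the reacting mixture. One label can lack a phase that another shows, possibly because departing product cancels a rise or because the label doesn't sense the change. You, however, are stopping the reaction and separating its components. Acid frees the bound nucleotide, so each diphosphate is counted whether or not it was still on the helicase. You have no need to measure product affinity or bring in a second fluorophore.

1. Run mantATP and mantADP standards to confirm that they separate and to calibrate their peak areas.
2. Prepare a zero-time sample by adding acid to the enzyme before the nucleotide. Carry a blank without enzyme through the same workup to account for breakdown during handling.
3. Equilibrate the quench-flow instrument and solutions at the first temperature. Use a pilot run to choose delays that cover both the rise and the plateau.
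4. Collect the series, treating all quenched samples alike.
5. At each delay, calculate the fraction cleaved as P = [mantADP]/([mantADP] + [mantATP]).
6. Fit P(t) = P0 + A(1 − exp(−kt)), where P0 is the starting fraction and A is the amplitude, and inspect the residuals.
7. Repeat with more enzyme to learn whether binding contributes to the observed rate.
8. Do the same at the second temperature, and estimate uncertainty from independent repeats.

The fitted constant describes product formation, including any slow step on the way to cleavage. It also belongs to mantATP, since a label can change an enzyme's rates. That is the quantity you asked for, so go ahead with your design and report k at both temperatures.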